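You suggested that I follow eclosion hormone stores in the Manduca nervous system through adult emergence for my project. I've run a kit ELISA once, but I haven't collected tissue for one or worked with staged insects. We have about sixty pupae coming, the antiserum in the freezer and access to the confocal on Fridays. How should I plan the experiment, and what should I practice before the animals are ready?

I'd use whole-mount immunostaining to compare stores before and after emergence, since it needs no purified hormone and fixed tissue can wait until Friday. Expect a substantial drop, because release comes a few hours before eclosion. Take the brain with the corpora cardiaca and allata attached, plus the nerve cord and proctodeal nerves. The hormone comes from two pairs of ventromedial brain cells, but depletion should be clearest at their release sites.

Allow twelve animals for practice, eight spares and four groups of ten: about three days before emergence, the morning of emergence, immediately afterward and a day later. Sex them and keep them at 25 to 26°C on a fixed long-day cycle. Development takes roughly three weeks, so ask when they pupated and whether they're in diapause. Stage by wing darkening and softening of the pupal cuticle, photograph each animal, and record when the first moths emerge, since emergence clusters at a particular time of day.

Practice dissection first, on spare caterpillars if available, then on pupae. Chill them for 20 to 30 minutes, work under cold saline and aim for fifteen minutes each. The corpora cardiaca tear off easily, so leave them on a piece of aorta and esophagus until fixed. Losing part of a release site can look like hormone release, so check each preparation before staining, exclude incomplete ones on anatomy alone and record how many you exclude at each stage.

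Next, rehearse the staining. Fix overnight in cold 4% paraformaldehyde, wash, and block in PBS with 0.3% Triton and 5% normal serum. Try antiserum at 1:500, 1:1,000 and 1:3,000 for two to three days at 4°C, followed by fluorescent secondary overnight, and include a control without primary. Starting on a Friday leaves time to wash and clear for the next confocal slot.

For the experiment, mix stages in every staining batch, set the confocal just below saturation on a pre-emergence sample, and measure coded images at those settings, counting each animal once. If you later want absolute amounts, you'll need a hormone standard and a validated ELISA, so freeze tissue from unused spares at −80°C.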